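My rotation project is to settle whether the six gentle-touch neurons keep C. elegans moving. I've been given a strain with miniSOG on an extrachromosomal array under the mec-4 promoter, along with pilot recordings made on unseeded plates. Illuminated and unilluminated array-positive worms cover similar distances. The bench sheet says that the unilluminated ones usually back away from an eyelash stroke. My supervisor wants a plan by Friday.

The eyelash result is tempting reassurance, but a worm can respond to touch and still crawl sluggishly. Since miniSOG can compromise these neurons with the lamp off, the pilot might have compared two defective groups. The picture from other labs is inconsistent, so I'll test this array directly.

Two changes matter most. I'll add transgene-free worms of the same background, and I'll move everything onto seeded plates, because touch-related lethargy is much weaker without food. I'll pick only hermaphrodites, protect them from bumps, stray light, and temperature drift, and allow half an hour before a 15-minute movie. Both genotypes get light and dark treatments, and mec-4 loss-of-function worms will show whether I can see slowing at all.

Before looking at ablation, I'll estimate the speed gap between the two dark groups, including plate and day in the uncertainty. Should the array animals already be slower, no sibling match can rule these neurons out, and I'll try independent arrays with less expression.

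For confirmation, I'll propose ACR1 silencing with retinal, using 520 nm against 630 nm light, with retinal-free and nonexpressing controls. That strain gets its own baseline check.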